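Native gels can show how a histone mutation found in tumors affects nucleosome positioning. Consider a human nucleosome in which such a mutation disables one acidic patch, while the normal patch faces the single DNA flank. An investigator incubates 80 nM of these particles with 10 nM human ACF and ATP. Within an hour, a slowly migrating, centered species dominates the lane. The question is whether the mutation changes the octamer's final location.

The usual response is to confirm the band at two hours and declare positioning normal. However, ACF pushes such particles onward toward the far end, and scarce enzyme can make the centered intermediate look permanent. Extend sampling to 4, 17, 48 and 90 hours, and run a companion reaction with ACF in excess over nucleosomes. Accept a destination only when widely spaced late samples match each other and the companion. The expectation of overnight or longer comes from qualitative work with fly ACF, so a pilot may justify less time for the human enzyme.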